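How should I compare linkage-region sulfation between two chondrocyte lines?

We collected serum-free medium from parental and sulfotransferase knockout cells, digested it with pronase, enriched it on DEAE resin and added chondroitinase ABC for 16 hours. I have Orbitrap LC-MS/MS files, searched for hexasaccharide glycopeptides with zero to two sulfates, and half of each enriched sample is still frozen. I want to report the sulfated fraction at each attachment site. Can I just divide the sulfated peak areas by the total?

Your total may be missing most of the signal. DEAE collects nucleic acids even from serum-free medium, and they can inhibit chondroitinase so much that octasaccharides are the main remnant after 16 hours. Your search cannot see those. If the lines release different amounts of nucleic acid, unequal digestion could look like altered sulfation.

First, search your existing files again with serine additions of 993.2809 + 379.1115n + 79.9568s Da, where n counts extra disaccharides and s counts sulfates. Begin with n from zero to four, allow sialic acid at 291.0954 Da, and trim the list using verified spectra. Longer remnants have additional positions for sulfate, so do not pool sizes into one sulfation ratio.

Then prepare the frozen material as follows.

1. Desalt it and reserve a control aliquot without nuclease. Incubate the rest with benzonase for two hours at 37 °C in 50 mM Tris-HCl, pH 8.0, 2 mM MgCl2 and 1 mM CaCl2. This is the essential change.
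2. If a pilot digest contains abundant nonsulfated oligosaccharides, compare their fragments with hyaluronan and chondroitin standards. If they are hyaluronan, add 300 mU of Streptomyces hyaluronidase per 20 µg of glycosaminoglycan hourly for four hours, then leave overnight. Competition from hyaluronan is less well established.
3. Heat-inactivate, wash away the fragments by ultrafiltration, and then add chondroitinase ABC.
4. Compare treated and control aliquots, summing each remnant size over charge states, adducts and sulfate losses. With both cleanups, hexasaccharides can approach nine tenths of the linkage signal.
5. Examine the released products in negative mode. The m/z 458.06 trace captures singly charged monosulfated disaccharides and doubly charged disulfated tetrasaccharides. Aim for tetrasaccharides below about 1% of products, with nothing longer.

Evidence across cell types is limited, so let your control show the size of the effect. Calculate your ratios once both lines digest to completion.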